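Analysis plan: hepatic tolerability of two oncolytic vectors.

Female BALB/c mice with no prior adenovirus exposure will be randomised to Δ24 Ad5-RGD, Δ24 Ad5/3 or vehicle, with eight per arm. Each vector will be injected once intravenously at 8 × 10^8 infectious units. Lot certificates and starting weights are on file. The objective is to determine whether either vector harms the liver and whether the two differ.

Sample every arm at 12 hours and again at 72 hours, and treat both as primary endpoints. The first captures the enzyme rise accompanying capsid-associated Kupffer cell death, which a terminal sample can miss. The second captures potentially severe injury linked to viral genes expressed in the liver. No vector will be declared tolerated on one normal panel.

ALT and AST will indicate hepatocyte damage, and LDH will serve as a nonspecific marker of Kupffer cell death. ALT alone may not distinguish vectors early. Each analyte will undergo one-way ANOVA at each time, followed by Tukey's test for the pairwise comparisons. Physical particle doses will be reported beside infectious doses.

Interpretation will take account of weight and clinical signs, recorded 10–30 minutes after dosing and through 72 hours under predefined humane endpoints. If available, satellite animals will provide 12-hour Kupffer cell counts by flow cytometry.

Support for the 12-hour choice is limited, and reports of late injury conflict, so an early-only response will not be assumed. A vehicle-controlled pilot covering 6, 12, 24, 48 and 72 hours will verify the schedule.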